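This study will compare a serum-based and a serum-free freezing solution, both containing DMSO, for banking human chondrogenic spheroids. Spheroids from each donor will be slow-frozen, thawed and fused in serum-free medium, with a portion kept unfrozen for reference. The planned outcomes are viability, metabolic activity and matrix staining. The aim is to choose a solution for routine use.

A hasty analysis would take fairly high viability as proof of good recovery, then blame pale joints on the freezing solutions. Direct transfer into serum-free medium injures spheroids from either kind of solution. It kills surface cells, depresses metabolism and leaves glycosaminoglycan-poor seams that do not remodel. The seams probably arise from trapped dead cells. The deaths may reflect an abrupt drop in external protein or lingering DMSO.

Both frozen groups will therefore be handled identically, with the washes taking priority.

1. Vials will be thawed at 37 °C, and all solutions will be warmed to match.
2. Each 1 mL of vial contents will be washed in 10 mL of DMSO-free medium containing 90% fetal bovine serum.
3. Spheroids will rest for five minutes in 50% serum, then for five minutes in 10% serum, before a wash into serum-free chondrogenic medium. This sequence gives nearly complete viability and better staining than direct transfer.
4. Confocal live/dead imaging, with an ethanol-killed control, will locate dead cells. Surface and interior will be reported separately, because a pooled figure hides a damaged rim.
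5. Resazurin reduction will be reported alongside the images. It cannot separate dead cells from sluggish ones, and early activity often stays below unfrozen levels even after careful washing.
6. All groups will fuse at 2% oxygen, since 20% gives pale joints even without freezing.
7. At fourteen days, sections will be stained with Alcian blue. Joints and overall staining will be compared with the same donor's never-frozen constructs.

A low early resazurin signal alone will not count as cell loss or disqualify a solution. We will adopt the solution whose washed spheroids come closest to the unfrozen reference in surface survival and joint staining.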